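Spore activation is meant to get dormant bacteria ready to germinate. For Geobacillus, heating does the job. But apply that standard heat to spores already cleaned with ethanol, and hardly any will germinate in buffered sugar, possibly because ethanol sensitises their germination machinery. You still see plenty of spores, so you call the strain unresponsive.

Now take a Western blot, which detects proteins as bands. Warming the sample to just 37 °C in detergent can erase the band of a very hydrophobic protein, probably by clumping it, while the control bands look fine.

In both cases a customary temperature removes the property being measured and spares whatever we look at for reassurance.

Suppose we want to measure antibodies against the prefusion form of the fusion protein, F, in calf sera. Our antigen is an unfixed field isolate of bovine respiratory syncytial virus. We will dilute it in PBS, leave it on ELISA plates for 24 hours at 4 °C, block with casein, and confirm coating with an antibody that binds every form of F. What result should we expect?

Once more, the temperature comes from custom and the measurement needs something delicate. Structures in one sample tolerate different temperatures, so the sturdy ones cannot vouch for the rest. Refrigeration corresponds to the heating, prefusion F to the ability to germinate, and total F to the control bands. We might therefore get well-coated plates that understate the calves' antibodies.

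You couldn't deduce that cold is harmful from two examples about heat. That comes from human RSV, where many clinical isolates are less stable at 4 °C than at 20 °C, for unknown reasons. In a sensitive one, a day's refrigeration removes much of the prefusion signal and leaves total F unchanged.

For bovine virus this is only a suspicion, so compare both temperatures at zero, 12 and 24 hours, probing triplicate wells for prefusion F and matching wells for total F. Until your isolate has passed that test, coat for one to two hours at 20 °C and use the plate immediately.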